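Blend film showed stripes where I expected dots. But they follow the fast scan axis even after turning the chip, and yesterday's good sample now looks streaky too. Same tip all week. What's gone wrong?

Your tip is most likely contaminated with polymer or worn after a week of use. Real stripes would rotate with the chip, so these are an imaging artefact, and the streaks on yesterday's good sample point the same way. Your blend may well have the dots you expected.

Work through these in order, stopping when the image is clean:

1. Fit a fresh probe, realign the laser and retune. Image an unscanned area of yesterday's sample first. If its pattern returns, the old probe was the problem and you can go back to the blend.

2. If streaks remain, check the tracking by comparing trace and retrace. Assuming you are in tapping mode, scan 1 to 2 µm at about 1 Hz, starting with a setpoint near 80% of the free amplitude. Lower it until the traces agree, and keep the gains just below ringing. Abrupt phase jumps suggest the tip is hopping between attractive and repulsive regimes, which a slightly larger free amplitude often cures.

3. If tracking is good, look for something loose or noisy. Reseat the probe, secure the chip and check the vibration isolation. Then halve the scan rate: regular stripes that change spacing indicate vibration or electrical pickup. If they persist on a calibration grating with a second new probe, take those images to the instrument manager.

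Should the new tip work on the good sample but foul quickly on the blend, it is probably collecting debris or soft material, particularly if the blend contains short homopolymer. Blow the chip off with nitrogen, move to a fresh area and tap as gently as stable tracking allows. Zoom out afterwards, since a visible square means you are damaging the film. SEM is the fallback if it stays too sticky.

Before changing the formulation, recheck anything imaged since your last clean scan, and keep that good sample by the instrument as a quick tip test.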